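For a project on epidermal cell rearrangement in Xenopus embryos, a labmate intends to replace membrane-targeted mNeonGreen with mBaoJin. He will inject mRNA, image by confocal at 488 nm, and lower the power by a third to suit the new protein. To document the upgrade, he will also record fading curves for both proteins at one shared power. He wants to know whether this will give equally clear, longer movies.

The power cut assumes a brightness gain that he has not measured. In day-old zebrafish expressing membrane labels from codon-optimised mRNA, mBaoJin is dimmer than mNeonGreen, StayGold-E138D is about half as bright, and mStayGold roughly matches it. Frogs may rank them differently, so he needs his own numbers, and should include mStayGold.

He should build the constructs with one targeting tag and the same codon optimisation, and co-inject each with membrane-targeted mScarlet3 mRNA to account for delivered volume. After imaging at identical settings and subtracting each channel's laser-off background, he should calculate mean green over mean red and average per embryo. Dividing by the mNeonGreen value gives relative brightness. For a dimmer candidate, his usual power divided by that number is a starting point, to be confirmed in the images.

The fading curves also need revising, because a shared power favours a dim protein that will need more light in practice. He should record them at matched starting signal and check embryo health. I would drop the planned cut, and use mStayGold at the current power if its ratio matches mNeonGreen's.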